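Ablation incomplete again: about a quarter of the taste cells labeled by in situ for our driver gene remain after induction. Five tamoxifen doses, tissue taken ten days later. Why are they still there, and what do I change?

My best bet is that many are new cells. Taste cells turn over in roughly one to three weeks, so if your driver is off in progenitors, ten days allows substantial replacement after the tamoxifen clears. Incomplete recombination comes next, particularly in cells that express the driver weakly.

To distinguish them, collect tissue two or three days after the last dose and again at ten days, with about three mice each plus uninduced controls. Near-complete loss followed by recovery means replacement, while a similar remainder at both times suggests escape. Giving EdU from the start of induction helps, since labeled survivors must be newly born, although unlabeled ones could come from precursors that had already stopped dividing.

For replacement, test earlier or maintain induction with tamoxifen chow or injections every two or three days. Watch body weight and treat Cre-negative controls identically, because tamoxifen affects feeding.

For escape, try five daily doses of 100 mg/kg if you're below that, making sure it's fully dissolved, or use two copies of the effector allele. If you're using DTR, check the toxin dose and batch as well. Should that fail, a constitutive Cre with inducible DTR avoids tamoxifen, provided expression elsewhere is tolerable.

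Count only nucleated cells with clear signal, because debris from dying cells can inflate the remainder.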